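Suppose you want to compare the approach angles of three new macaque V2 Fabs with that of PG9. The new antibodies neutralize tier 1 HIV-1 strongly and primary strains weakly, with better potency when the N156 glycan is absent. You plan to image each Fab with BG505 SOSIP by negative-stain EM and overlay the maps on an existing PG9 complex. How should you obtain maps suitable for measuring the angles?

Some V2 Fabs are seen exclusively on single protomers with one Env but form intact trimer complexes with another.

**1. If your classes contain only bare trimers and Fab-bound protomers, is the comparison impossible?**

No. A protomer lacks the trimer axis needed for the angle, but that outcome describes just one Fab-Env pairing. Image the Fabs on CH505.N156Q SOSIP stabilized with a chimeric gp41, E64K and A316W. Their neutralization profile resembles that of macaque lineages that bind this trimer intact. Keep the existing PG9 structure as your reference, since PG9, like most canonical apex broadly neutralizing antibodies, uses the N156 glycan.

**2. How do you prepare an interpretable sample?**

Verify PGT145 binding, then purify by PGT145 affinity and size exclusion. This route works for the CH505 construct but cannot be assumed for other mutants: BG505 N156D binds PGT145 very poorly and yields more non-native particles. Where binding is weak, 2G12 affinity with size exclusion is an option if the Env binds 2G12.

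Inspect the Env alone by EM to establish that the trimers are whole. Combine 10 µg of trimer and 36 µg of Fab in 100 µL and hold overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for 5 minutes, quench with Tris, concentrate and stain. Treat a Fab-free sample identically, and compare protomer counts before attributing any breakup to the antibody.

**3. How should you compare the maps?**

Allow for a difference in Env conformation. At low resolution, the known macaque complexes resemble the occluded-open state, with protomers rotated outward and V1–V3 still in the closed position. Protomer rotation can therefore contribute to an angle measured against the trimer axis. Collect the new maps on CH505.N156Q, and compare them with PG9 both along that axis and after aligning a single gp120.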